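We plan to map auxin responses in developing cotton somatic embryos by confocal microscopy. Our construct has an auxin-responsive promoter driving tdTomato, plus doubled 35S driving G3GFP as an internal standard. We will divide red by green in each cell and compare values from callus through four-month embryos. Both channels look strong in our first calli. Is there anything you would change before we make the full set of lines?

Replace G3GFP with sfGFP or Clover. All three are bright in callus, but G3GFP pales in embryos, so your shrinking denominator would mimic a rising auxin response. Keep doubled 35S, which can drive strong signal at four months.

Validate the standard after differentiation by regenerating several independent lines with each replacement in the same vector. Image callus and stage-matched embryos at fixed settings, subtracting empty-vector background. If one green fades relative to the other, suspect that protein. If both fade, examine promoter or tissue. This check matters because the ranking is qualitative and comes from one cultivar.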